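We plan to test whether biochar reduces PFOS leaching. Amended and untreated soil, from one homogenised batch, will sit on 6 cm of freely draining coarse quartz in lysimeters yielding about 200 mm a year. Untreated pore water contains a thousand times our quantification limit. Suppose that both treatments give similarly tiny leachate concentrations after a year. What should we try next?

Most people would ask for a more sensitive assay, but your pore water is far above the limit already. I would look at what lies between the soil and the bottle. A component chosen just to let things through can offer enough surface to detain a dilute substance. RNA researchers find this with membranes that should catch only protein-bound RNA: some products also keep free RNA, for reasons unknown.

Your quartz could be intercepting PFOS from both soils, erasing the contrast and making a useful amendment look pointless. The grains themselves sorb little, but drained sand is full of air-water interfaces, where PFOS accumulates. Each centimetre can cost roughly 65 mm of drainage before breakthrough. That estimate could be out severalfold, but it puts your bed at about two years.

If you reach that point, extract the sand with its pore water before changing the biochar dose, and compare treatments on PFOS in sand plus leachate. Better still, redesign now so that the base delays PFOS by less than 20 mm, a tenth of the annual flow. Fine stainless mesh over a perforated plate should manage this, though it is untested. Check it with PFOS and bromide at a rain-like, unsaturated flow, since a generous flush can pass a bad design.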